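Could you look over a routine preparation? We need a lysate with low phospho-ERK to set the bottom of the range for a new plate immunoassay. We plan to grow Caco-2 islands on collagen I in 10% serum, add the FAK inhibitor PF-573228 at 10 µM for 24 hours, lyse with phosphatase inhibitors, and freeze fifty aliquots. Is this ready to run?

Your standard gets its label from a pathway diagram: something upstream is blocked, so the output is assumed to be low. But an output with several inputs and its own restraints needn't follow any one of them. It can hold steady, or end up higher than it began.

Here you would be blocking FAK and trusting ERK to follow. If it goes the other way, your low standard will outread untreated cells, and you might reject a perfectly good immunoassay.

Under your conditions, that is the direction to expect. PF-573228 can lift phospho-ERK within an hour and leave it near twice the vehicle level at 24 hours, even as FAK phosphorylation and migration decline. The reason is unsettled, and other labs see a fall or no change in other systems, so test your culture before filling the freezer.

Harvest a pilot at one hour and 24 hours, each with its own vehicle control. Blot phospho-ERK, FAK-pY397 and both total proteins, then divide each treated phospho/total ratio by the vehicle ratio. Use pY397 to decide whether the drug worked. Alongside, try 10 µM of the MEK inhibitor PD98059 for just one hour, which should roughly halve phospho-ERK before it rebounds. Make your aliquots from whichever treatment the blot confirms as low.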